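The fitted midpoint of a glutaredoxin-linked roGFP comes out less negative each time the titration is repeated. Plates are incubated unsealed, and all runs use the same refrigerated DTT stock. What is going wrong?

The old DTT and open plates need fixing, but simple DTT oxidation predicts the opposite drift. It leaves the sensor more oxidised at each calculated potential, making the fitted midpoint more negative. Check that your axis and oxidised fraction run the right way, then consider these causes.

1. The reduced endpoint may be slipping. If badly degraded DTT no longer fully reduces the control, normalisation understates oxidation and can pull the fit less negative. Look for a rising reduced 405/488 ratio across runs, and use fresh 10 mM DTT.
2. The protein may be ageing. If you start with reduced sensor, slower equilibration leaves it too reduced when read. Use a new aliquot and read until the ratios stop changing.
3. The oxidised DTT may be below its nominal concentration, for example through crystallising in the cold. Inspect that stock and remake it.

For the next run, compare old and fresh DTT against old and fresh protein on one plate, which shows which component matters. Use degassed buffer with 1 mM EDTA at pH 7.0, seal the plate, hold the temperature constant and include both endpoints. Ellman's reagent will tell you how much reduced DTT remains.

Fresh reagents should give a stable midpoint, about -280 mV for unfused roGFP2. Attaching Grx1 to its N-terminus can lower that to about -290 mV, so judge success by repeatability. If the drift continues, titrate under nitrogen from both reduced and oxidised protein, with unfused roGFP2 alongside.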